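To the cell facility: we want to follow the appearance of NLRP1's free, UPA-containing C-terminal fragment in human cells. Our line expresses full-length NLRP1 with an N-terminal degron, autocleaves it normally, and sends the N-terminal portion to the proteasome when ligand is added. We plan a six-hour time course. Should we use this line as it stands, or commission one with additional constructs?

Reply: A tag might interfere with autocleavage, but yours leaves it normal.

What caught my attention is that you rely on a cut to deliver a separate piece. Cutting overstates release whenever the pieces remain folded together and nothing removes either one.

That can happen with NLRP1's isolated FIIND domain in insect cells. Too little UPA escapes to build the ternary DPP9 complex, although pull-downs look convincing, and SEC–MALS finds bare DPP9 dimer. Labs' results vary, so people doing that reconstitution should check the mass and supply UPA separately as a SUMO fusion.

Your line, however, destroys the N-terminal portion, which is precisely how cells liberate the fragment. The further step is already provided. Use the existing line, add ligand, and collect your time course alongside the usual vehicle control.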